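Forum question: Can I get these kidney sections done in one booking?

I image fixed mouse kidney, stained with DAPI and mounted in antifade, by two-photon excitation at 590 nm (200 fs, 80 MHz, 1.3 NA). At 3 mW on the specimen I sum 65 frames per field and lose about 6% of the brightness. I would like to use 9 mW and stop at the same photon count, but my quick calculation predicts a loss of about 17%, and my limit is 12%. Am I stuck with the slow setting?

Best answer: Probably not. Your 17% looks as though it assumes cubic bleaching and quadratic signal, giving 27 times faster fading and triple the dose. Bleaching exponents do not transfer reliably between dyes. For mounted DAPI under your conditions, start with a bleaching exponent b above 1 but no higher than 2, and a signal exponent s near 1.7.

With power ratio r, fading speeds up by r^b and the dose at equal counts changes by r^(b−s). Tripling gives 3–9 times faster fading, but you need only about ten frames, so the dose is 0.5–1.4 times its present value. Budget for the top end, a loss of about 8%. Saturation can appear above roughly 7 mW, and if signal rises only fivefold, you would need 13 frames and could lose nearly 11%.

These exponents rest on little evidence, so test a spare section. On fresh fields at 3, 6 and 9 mW, measure signal per frame S and fading rate per frame k. Compare k/S, choose the fastest acceptable power, and inspect finished images at matched counts.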